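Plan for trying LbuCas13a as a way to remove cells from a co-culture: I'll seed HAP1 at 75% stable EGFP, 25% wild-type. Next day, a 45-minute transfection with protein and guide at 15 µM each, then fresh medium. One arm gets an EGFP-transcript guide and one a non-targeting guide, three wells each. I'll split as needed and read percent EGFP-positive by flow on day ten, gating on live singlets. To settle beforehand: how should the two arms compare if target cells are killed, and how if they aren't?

Suppose you saw fewer green cells, concluded that they had died, and were wrong. The step your non-targeting arm cannot see is that Cas13a cuts the very transcript you use to identify targets, so a survivor could go dark and be counted as wild-type. For that to mislead you, knockdown would have to last until day ten. You are delivering one pulse of protein and guide, with no means of making more, and the EGFP gene remains intact. HAP1 cells will divide roughly ten times or more, diluting the complex about a thousandfold even before degradation. Dimming in the first few days is plausible, but survivors should have recovered well before you measure.

The other route to a wrong answer is that targeted cells pause and then resume growing, since the final fraction reflects growth as well as death. One lost doubling would take 75% to 60%, and two would take it to about 43%. This is a plausible explanation for a modest shift, but reaching 20% would require three to four lost doublings. Any ordinary growth cost of EGFP, transgene silencing or transfection toxicity is shared by both arms, so it should not create the difference.

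If target cells are killed, expect the non-targeting arm to stay near 75% and the targeting arm to be clearly and lastingly lower. With equal regrowth and wild-type cells spared, a surviving target fraction s gives a green fraction of 0.75s/(0.75s + 0.25). Killing 50% therefore gives 60% green, killing 80% gives about 38%, and killing 90% gives about 23%. If cells are neither killed nor appreciably held back, both arms should read about the same, near 75%, even if EGFP was strongly knocked down at first. Your design distinguishes these outcomes, and you would need an early death stain only to separate killing from arrest.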